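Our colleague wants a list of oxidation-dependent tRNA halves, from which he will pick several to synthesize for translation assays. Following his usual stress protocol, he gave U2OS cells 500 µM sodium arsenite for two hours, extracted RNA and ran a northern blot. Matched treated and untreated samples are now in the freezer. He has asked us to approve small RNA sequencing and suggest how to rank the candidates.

First, make new samples using 100 µM menadione for 2 hours. Arsenite-induced cleavage persists in the presence of the antioxidant N-acetylcysteine (NAC), so no ranking of his existing samples would justify calling a candidate oxidation-dependent.

Arsenite frees angiogenin and related RNases from their inhibitor RNH1, but it spares RTCB, the ligase that probably repairs nicked tRNA. Peroxide inhibits RTCB by oxidation without detectably freeing the RNases. Menadione causes both events, giving plentiful halves that NAC prevents. Supplementing it with arsenite gains nothing.

The revised work should proceed in this order.

1. Prepare vehicle, 5 mM NAC, menadione, and menadione plus NAC cultures together. Include rescue with a non-thiol antioxidant, because NAC can react with menadione itself.
2. Blot for the 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met. They should rise with menadione and stay at baseline when NAC is included.
3. Reprobe for precursor tRNA-Tyr fragments, which build up when RTCB cannot join the exons, sometimes within 15 minutes.
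4. Verify release by expressing C-terminally His-tagged angiogenin for 48 hours, treating the cells, and immunoprecipitating the tag from cytoplasmic lysate. Blot both proteins and look for less RNH1 per recovered angiogenin.
5. If he needs to distinguish the two events, compare 500 µM arsenite, 1 mM peroxide and their combination for 2 hours. The combination should outproduce either alone.
6. Sequence the validated samples, and favor halves that menadione induces and both antioxidants suppress.

This advice rests on single doses in one cell line, and findings elsewhere are mixed, so he should see the rescue on his own blots before paying for libraries. Moving to another line would require a dose and time titration. Describing any candidate as an angiogenin product would also require a knockdown or knockout, since related RNases make halves too.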